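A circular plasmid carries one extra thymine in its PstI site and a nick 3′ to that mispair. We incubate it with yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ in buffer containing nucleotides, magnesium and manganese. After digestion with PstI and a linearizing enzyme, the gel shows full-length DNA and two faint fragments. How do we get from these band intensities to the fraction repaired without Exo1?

Start from what makes a fragment: both strands must break at nearly the same place. Repaired molecules qualify because PstI cuts both strands. Unrepaired molecules can also qualify, because PstI nicks their insertion-free strand and Mlh1-Pms1 may have nicked the other within about five nucleotides.

For each lane, define C = 100 × fragments / (fragments + full-length linear DNA). Call the synthesis-dependent contribution S and the paired-nick contribution N. Then:

C(complete) ≈ S + N.

Removing Mlh1-Pms1, or the Msh2-Msh6 that recruits it, eliminates N and so cannot measure it. Removing only polymerase preserves the nicking:

C(no polymerase) ≈ N.

Therefore, **S ≈ C(complete) − C(no polymerase).**

Run both tubes and report both values. The correction matters most with faint products like these. It is approximate because polymerase may truly repair some molecules counted in N.

S can include mispair-independent strand displacement by polymerase δ. Msh2-Msh6 can suppress displacement, so subtracting a lane that lacks it risks overcorrecting. Instead, substitute Msh2-Msh6(F337A), which is defective in mispair binding but retains suppression. The mispair-dependent part of S should vanish.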